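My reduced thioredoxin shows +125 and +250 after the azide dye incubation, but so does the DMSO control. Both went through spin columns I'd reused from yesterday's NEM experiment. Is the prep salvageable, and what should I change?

This is almost certainly NEM carried over in the columns. Each addition gives +125 Da, so the peaks fit alkylation of one and two cysteines, and the DMSO control clears the dye.

The modified protein isn't practically salvageable if you need activity or free thiols, since DTT and TCEP won't remove NEM. If plenty of unmodified protein remains, add 5 mM DTT now to quench leftover NEM and use it for pilot work only. Anything that never touched those columns should be fine.

To confirm, run intact mass on the untouched stock and on reduced aliquots passed through a new and an old column. Adducts from only the old column settle it, although a negative is less telling because it may have washed clean. If the stock is modified, you need another batch. If only the stock is clean, replace the buffers and DMSO too.

For the repeat, reduce fresh protein with 5 mM DTT for 30 minutes and desalt on a new column, equilibrated three times with fresh, degassed buffer. Check the mass before adding dye, since both DTT and TCEP can reduce azides and the desalting is worth keeping. Treat columns as single use, and quench future NEM reactions with excess DTT before cleanup. An azide dye alone usually leaves the mass unchanged, but at millimolar levels an aryl azide such as azidocoumarin can modify a very reactive thiol. Thioredoxin may not do this, but under those conditions check for an adduct (dye mass minus 28 Da, from nitrogen loss) and sulfur loss (−32 Da), both absent from the DMSO control.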